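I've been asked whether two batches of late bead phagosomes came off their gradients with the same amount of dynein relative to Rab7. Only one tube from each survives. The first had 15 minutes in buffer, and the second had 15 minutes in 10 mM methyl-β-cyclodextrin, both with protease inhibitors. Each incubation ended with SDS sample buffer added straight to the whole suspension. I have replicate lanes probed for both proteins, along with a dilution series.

Most people would divide dynein by Rab7 and compare the batches. Is there any reason I shouldn't?

That ratio goes wrong when cholesterol-extracted phagosomes are separated from the liquid around them. About half the Rab7 and flotillin can be discarded with the supernatant, while dynein remains bound, though less clustered. The ratio then doubles without any motor gain, even as transport falters. Results on this are mixed between labs, so with washed pellets I would check retention per bead myself.

These tubes, however, received sample buffer directly. Any Rab7 that left the membrane was still in the suspension and went onto the gel with everything else. Both proteins have a retained fraction of 1, so the treatment multiplies their ratio by 1/1. Each tube still represents its batch as harvested, which is what I was asked about.

I'll proceed normally. I'll subtract background, use the dilution series to confirm linearity, divide dynein by Rab7 in each lane, and compare the batch averages, showing the lane-to-lane spread as technical variation.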